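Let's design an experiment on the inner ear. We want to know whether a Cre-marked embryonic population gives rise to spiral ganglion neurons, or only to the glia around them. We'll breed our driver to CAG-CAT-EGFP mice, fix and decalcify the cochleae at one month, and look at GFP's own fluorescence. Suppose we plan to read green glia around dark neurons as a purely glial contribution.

Notice that our evidence that the reporter works would come from a different cell type. Bright glia cannot vouch for neurons. In the noses of four-week-old P0-Cre mice, this readout labels neighbouring cells yet misses receptor neurons that amplified ROSA26-lacZ staining uncovers. The promoter might be silent, or the processed GFP too dim. That question is still open, and laboratories don't all get the same result, so in the ear we check.

Take adjacent sections from several animals and compare native GFP with tyramide-amplified anti-GFP. If amplification shows clearly more neurons, use it. If neither shows any, you still haven't proved absence.

A germline Cre control will tell you whether month-old neurons can display the reporter. It won't tell you whether recombination works later, so validate a late driver at its own stage.

Above all, breed the driver to ROSA26-lacZ too. Stain for β-galactosidase with tyramide amplification and a neuronal marker, set your threshold on Cre-negative cochleae, and search every turn. Do that before you call the contribution purely glial.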